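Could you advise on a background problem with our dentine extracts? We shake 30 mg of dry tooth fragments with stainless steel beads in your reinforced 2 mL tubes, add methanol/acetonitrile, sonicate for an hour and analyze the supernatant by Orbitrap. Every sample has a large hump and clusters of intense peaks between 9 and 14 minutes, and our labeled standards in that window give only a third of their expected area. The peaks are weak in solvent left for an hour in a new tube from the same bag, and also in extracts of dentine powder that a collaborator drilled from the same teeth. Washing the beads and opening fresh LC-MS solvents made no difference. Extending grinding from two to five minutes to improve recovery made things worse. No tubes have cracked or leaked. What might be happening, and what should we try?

The tooth fragments and beads are most likely abrading the inside of the tubes. Your solvent then extracts oligomers and additives from the scratched plastic, and these suppress your standards. That fits the weak signal from unground tubes and drilled powder, and the increase with grinding time. Even reinforced tubes can wear this way without cracking.

1. Grind dry as briefly as you can, then tip the powder, without beads, into a clean, tared tube before adding solvent. Don't scrape or rinse the grinding tube. Normalize to the transferred mass to correct for lost powder.
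2. Look inside a used tube for scuffing or clouding, and check the spectra for repeating series. A spacing of 42.047 suggests polypropylene, while 44.026 suggests ethoxylated additives.
3. Grind beads alone, beads with clean baked quartz sand, and beads with drilled dentine, then extract each with and without the transfer to see how much it helps. The hump appearing with sand confirms a source other than the teeth. Beads alone may understate the wear.
4. If the hump persists, plastic debris may be traveling with the powder, so move grinding out of plastic. Use a steel or zirconia jar, a steel percussion mortar or your collaborator's drill at low speed. Extract in glass with PTFE-lined caps, and try 15 minutes of cooled sonication.

If the sand blank is clean and fragments ground in steel still give the hump, suspect a consolidant or other coating on the teeth, and remove the outer surface first.

For irreplaceable extracts, try fivefold dilution or solid phase cleanup, checking the standards afterward. Blank subtraction won't undo suppression, so between 9 and 14 minutes trust only analytes with their own coeluting labeled standard.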